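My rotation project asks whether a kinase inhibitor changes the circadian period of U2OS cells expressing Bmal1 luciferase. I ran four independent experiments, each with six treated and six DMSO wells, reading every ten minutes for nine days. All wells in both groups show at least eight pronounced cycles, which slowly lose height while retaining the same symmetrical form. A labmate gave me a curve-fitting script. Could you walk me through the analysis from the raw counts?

A standard damped cosine fit will serve you well. It would need more scrutiny if you had only a few shallow cycles that changed form. In such traces, the fit, peaks, troughs, and rising and falling crossings can support opposite conclusions, and you must compare them before claiming a direction. Both of your groups have eight pronounced cycles of stable form, so you can proceed with one estimator.

1. Plot the raw counts and remove isolated spikes. Discard the first 12 hours, which include the immediate response to synchronization and fresh medium.

2. Subtract a centered 24-hour moving average to remove baseline drift, then smooth over three hours. The moving average needs 12 hours of data on either side, so use hours 24 to 204 for every well.

3. Make sure the script fits y = A·exp(−kt)·cos(2πt/τ + φ). Here A is the starting amplitude, k is the damping rate, τ is the period, and φ is the phase. Fit each well individually, starting τ near 24 hours.

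4. Overlay the fits on the data to confirm that they converged. Rerun any failures with better starting values, and document wells excluded for technical faults such as drying out.

5. Within each experiment, subtract the mean DMSO period from the mean inhibitor period. Average these four differences to obtain the overall effect.

6. Shuffle the treatment labels within each experiment 10,000 times, recalculating that effect each time. If b shuffles give an absolute effect at least as large as yours, the two-sided p-value is (b + 1)/10,001. A single planned comparison needs no multiplicity correction.

7. Report the effect in hours, its p-value, and a 95% confidence interval based on the four experimental differences. Plot those differences so that readers can judge reproducibility. A clearly positive effect means the inhibitor lengthens the period, and a clearly negative one means it shortens it.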